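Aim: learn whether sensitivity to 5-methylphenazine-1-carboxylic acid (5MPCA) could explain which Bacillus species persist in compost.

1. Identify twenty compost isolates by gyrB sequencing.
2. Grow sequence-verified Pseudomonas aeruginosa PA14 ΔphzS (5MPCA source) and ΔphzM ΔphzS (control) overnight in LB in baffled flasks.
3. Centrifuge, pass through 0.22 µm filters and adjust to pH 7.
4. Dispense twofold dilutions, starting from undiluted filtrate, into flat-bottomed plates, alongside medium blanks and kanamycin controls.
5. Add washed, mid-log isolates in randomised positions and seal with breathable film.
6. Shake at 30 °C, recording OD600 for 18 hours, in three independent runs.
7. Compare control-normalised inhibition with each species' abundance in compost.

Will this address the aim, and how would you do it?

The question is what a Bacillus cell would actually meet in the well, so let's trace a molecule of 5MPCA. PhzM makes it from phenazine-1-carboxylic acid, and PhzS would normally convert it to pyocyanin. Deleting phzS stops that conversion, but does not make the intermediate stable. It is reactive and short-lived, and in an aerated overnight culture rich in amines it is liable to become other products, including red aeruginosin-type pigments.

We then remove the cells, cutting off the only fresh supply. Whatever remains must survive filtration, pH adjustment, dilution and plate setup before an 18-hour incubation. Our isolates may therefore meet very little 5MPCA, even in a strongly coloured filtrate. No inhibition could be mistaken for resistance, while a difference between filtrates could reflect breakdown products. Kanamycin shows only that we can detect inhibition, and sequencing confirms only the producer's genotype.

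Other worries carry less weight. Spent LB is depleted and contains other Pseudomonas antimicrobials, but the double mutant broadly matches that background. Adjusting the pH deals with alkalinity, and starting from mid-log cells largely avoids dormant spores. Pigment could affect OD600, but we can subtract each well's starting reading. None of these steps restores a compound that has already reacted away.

What evidence do we have, then, that this strain supplies 5MPCA at all? We have only its position in the pathway. Blocking the next enzyme need not make an intermediate accumulate, since the cell may make less of it or divert it elsewhere. Faster handling or living producers would help only if the compound is actually released. Results with such mutants vary between laboratories, so we need to test our own preparation. Otherwise we could rank twenty isolates against something they never met.

I would make the screen conditional on LC-MS. We would mix fresh, pH-adjusted filtrate 1:1 with methanol and look in positive mode for m/z 239.0815, requiring a substantial signal from ΔphzS and none from the double mutant. Colour would not count as evidence. If the filtrate fails, we would replace it with authentic 5MPCA, verified just before use, and run the same dilution series against a vehicle control. We would compare inhibition with compost abundance only for verified material, remembering that its spontaneous derivatives may contribute.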